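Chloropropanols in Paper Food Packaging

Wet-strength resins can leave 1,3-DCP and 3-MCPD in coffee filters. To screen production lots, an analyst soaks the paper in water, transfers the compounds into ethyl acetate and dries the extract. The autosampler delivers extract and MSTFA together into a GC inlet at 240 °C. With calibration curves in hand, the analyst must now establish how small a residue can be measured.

First cool the inlet to about 100 °C. MSTFA boils near 130 °C and probably leaves a hot liner before silylation finishes. Even at 100 °C, expect only a third to a half of the fully derivatized response. A programmable inlet, ramped from 60 to 250 °C at 2 °C/s with 120 seconds splitless, can raise this to between half and roughly four-fifths. Laboratories report mixed results, so test temperatures on either side, comparing absolute peak areas and their scatter, because too cold an inlet also loses signal.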